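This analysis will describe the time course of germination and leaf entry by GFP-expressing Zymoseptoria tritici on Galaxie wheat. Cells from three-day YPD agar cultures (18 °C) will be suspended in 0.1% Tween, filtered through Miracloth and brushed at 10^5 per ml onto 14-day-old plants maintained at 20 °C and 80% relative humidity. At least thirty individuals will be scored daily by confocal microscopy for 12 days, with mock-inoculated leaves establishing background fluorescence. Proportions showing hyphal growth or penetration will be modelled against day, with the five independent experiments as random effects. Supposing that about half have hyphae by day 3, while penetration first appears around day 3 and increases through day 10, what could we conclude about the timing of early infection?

Starting with the inoculum, YPD produces well-fed budding cells, which might start growing at a different pace from pycnidiospores. Both forms infect wheat through hyphae entering stomata, however. A nutritional head start could shift the onset somewhat, but is unlikely to create a week-long spread in entry. Miracloth mainly removes clumps and existing hyphae, making the starting population more uniform.

Tween improves wetting and brushing can scuff wax or break trichomes, so together they might give some cells easier access. If that dominated, you would expect entry soon after inoculation or at damaged sites. First seeing penetration around day 3, when hyphae are common, fits ordinary surface growth towards stomata.

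Mounting leaves can dislodge loose cells, and dead cells lose GFP, so both can remove non-invaders from the count. This could inflate the percentages, which should be described as proportions of the fluorescent individuals remaining. To manufacture the whole rise through day 10, though, losses would have to grow substantially with time while new entries stopped. That is unlikely with hyphae still extending and becoming better attached.

You can reasonably conclude that early infection is asynchronous under these conditions. About half of the observed individuals have formed hyphae by day 3, entry is first detectable around then, and further entries accumulate for at least another week. Surface growth and invasion therefore overlap, so day after inoculation does not define a single developmental stage. The exact timings apply to this inoculum on Galaxie, and rare entries before day 3 could have been missed.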